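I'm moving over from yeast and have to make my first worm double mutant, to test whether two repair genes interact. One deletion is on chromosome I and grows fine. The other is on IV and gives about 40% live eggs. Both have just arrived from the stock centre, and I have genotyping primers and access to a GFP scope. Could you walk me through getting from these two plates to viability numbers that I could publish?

I would outcross both deletions, build the double over a fluorescent balancer, and compare its hatching with the product of the single mutants' values. Allow about two months. Freeze both strains, confirm them by PCR, and outcross each four to six times to your N2, since repair mutants accumulate background mutations. Meanwhile, order a balancer covering your gene, ideally a marked inversion such as tmC5 for IV, or otherwise GFP-marked hT2 for I. Choose hT2 if your pair is him-6 with mus-81 or slx-1. With those, stocks using nT1, the usual IV balancer, may exaggerate lethality even in homozygotes that no longer carry it. The cause, and whether other pairs are affected, is unknown.

Call the deletions a (on I) and b (on IV). For each cross, put about eight young males with three L4 hermaphrodites on a small spot of OP50 at 20°C. Cross N2 males to the balancer strain, then cross green sons to a/a. Mate the resulting green males to b/b and single green L4 daughters, which are all b/balancer. Let them lay, then genotype them and keep the half carrying a. Single about 16 of their green offspring, and find the quarter that are a/a and still segregate b. Freeze two independent lines, plus an a-free sibling line as your b control. For hT2, swap a and b in these steps, giving a/hT2; b/b. Without a balancer, you can self double heterozygotes and screen by PCR for the one in 16, but a very sick double will be hard to keep.

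For the assay, single 10 to 15 L4s each of N2, a, b and the double, taking the double and the balanced single as non-green daughters of balanced mothers so that maternal contribution matches. Transfer daily until laying ends, and count larvae and dead eggs 24 hours after each transfer, ignoring unfertilised oocytes. Thin, small lawns make eggs much easier to find. Code the plates, genotype the mothers afterwards, and repeat on three occasions.

Report viability and brood size per mother, treating mothers rather than eggs as replicates, and name the balancer. If a gives 95% and b gives 40%, independence predicts 38%. Test for departure from that with an interaction term in a log-link model allowing for variation between mothers. Well below 38% in both lines supports a synergistic interaction. If nothing hatches, rederive the double with the other locus balanced, or from unbalanced heterozygotes, before claiming complete lethality.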